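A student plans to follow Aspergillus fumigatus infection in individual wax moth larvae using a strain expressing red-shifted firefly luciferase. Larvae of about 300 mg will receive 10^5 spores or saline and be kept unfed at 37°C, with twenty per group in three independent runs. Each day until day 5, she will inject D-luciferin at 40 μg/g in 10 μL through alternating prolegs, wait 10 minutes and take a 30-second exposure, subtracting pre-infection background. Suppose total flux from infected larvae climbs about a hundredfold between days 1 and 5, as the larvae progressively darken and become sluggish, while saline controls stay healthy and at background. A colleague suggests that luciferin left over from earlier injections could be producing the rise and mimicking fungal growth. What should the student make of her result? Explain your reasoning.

Let's sit with the fungus inside a larva. It germinates at 37°C, extends hyphae and makes luciferase. Once a day, about 12 μg of luciferin arrives, spreads through the haemolymph and enters the fungal cells. Ten minutes later, we record light that requires enzyme, ATP and oxygen as well as substrate. Leftover luciferin gives essentially no light by itself, although the saline controls cannot settle the colleague's point, because they contain no luciferase.

So we give the suggestion its best case, in which nothing is cleared or consumed. On day 5, the larva then holds five doses, against one on day 1. Light rises at most about in proportion to substrate, so we get roughly a fivefold increase, leaving twentyfold unexplained. Any excretion, breakdown or enzyme saturation shrinks that contribution further. Carryover could inflate the curve somewhat, but it cannot supply a hundredfold rise.

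What else changes for the fungus? Its host darkens, and melanin absorbs light, although red-shifted emission suffers less. A failing larva may also deliver oxygen and substrate less well. These effects would mostly dim the late signal, making us underestimate growth. Germination does raise the light output per cell, but that should be largely under way by the first reading. Meanwhile, the healthy controls tell us that fasting, warmth and repeated injections are not enough to explain the illness.

The student should read the result as a real, substantial increase in living fungal burden, consistent with the larvae's decline. She should report a hundredfold increase in light, since that need not equal exactly a hundredfold increase in biomass. If she wants to quantify carryover, she can image just before each daily injection, or compare with infected larvae given their first luciferin on day 5, but her conclusion does not depend on it.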